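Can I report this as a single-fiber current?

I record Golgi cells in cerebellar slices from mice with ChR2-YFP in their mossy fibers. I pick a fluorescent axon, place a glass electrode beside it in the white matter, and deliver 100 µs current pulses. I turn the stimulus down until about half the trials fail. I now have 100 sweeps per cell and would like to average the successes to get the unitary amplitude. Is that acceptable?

Best answer: Yes, provided the usual checks for minimal stimulation pass.

The 50% failure rule can mislead when a brief light pulse is aimed directly at a ChR2-expressing terminal. Near threshold, successes can then be late, jittery and miniature-sized, around 40% of the unitary amplitude, probably because slow depolarization admits less calcium. In that situation you would isolate the fiber with a small spot and measure on the plateau of each terminal's recruitment curve. Labs differ on whether they see this, so anyone stimulating with light should check by varying pulse energy.

Your stimulus, however, comes from an electrode in the white matter, and the ChR2-YFP serves only as a label. Whenever the axon fires, a fully formed spike enters a resting terminal, so release is normal even at threshold.

Go ahead as planned. Confirm that responses appear abruptly as the current rises, that latency is short and steady, and that slightly more current reduces failures without enlarging successes. Then average the successes and report the failure rate alongside them.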